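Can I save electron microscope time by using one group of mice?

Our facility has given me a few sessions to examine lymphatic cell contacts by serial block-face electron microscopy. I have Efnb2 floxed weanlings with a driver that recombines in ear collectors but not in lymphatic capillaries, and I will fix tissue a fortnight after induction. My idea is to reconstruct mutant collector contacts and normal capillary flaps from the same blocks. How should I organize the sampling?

Reserve sessions for tamoxifen-treated control littermates, even if that means fewer volumes per animal. Capillaries that keep Efnb2 can still lose their orderly buttons when the collectors they supply are severely damaged. This can happen within your fortnight with nothing else done to the mice, so your reconstruction of a normal flap might depict a diseased one.

Start by mapping a Cre reporter in ears induced at your chosen age. For every candidate region, note both its recombination status and whether it leads into a damaged collector. Select an anatomically matched region from a control.

Locate blind ends and valves and trace the connections before trimming the blocks. That context is hard to recover afterward, and LYVE1 cannot replace it because mutant collectors can become positive.

Next, stain the opposite ear for VE-cadherin. Grade collector junctions as linear, thick or reticular, jagged, or discontinuous, and compare proportions by animal. In capillaries, where interruptions belong, assess button length, spacing and orientation against the control distribution. Compare your reconstructions within each segment type too.

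Your driver also provides a test of cell autonomy. Abnormal buttons in spared capillaries would mean that the same defect in a pan-lymphatic knockout could not prove a local need for the gene. Such a need might still exist, but showing it takes sparse or capillary-only deletion with sound collectors. Normal buttons beside badly damaged collectors would argue against the indirect route.

Finally, if the capillaries are altered, confirm that they escaped recombination, fix some ears earlier to see whether collector injury leads, and check tracer clearance in separate animals.

The existing evidence is qualitative imaging of juvenile ear skin, and a role for flow remains unmeasured. It does not tell you what the ultrastructure will look like or how many contacts will change, so a few normal flaps cannot clear the whole network.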